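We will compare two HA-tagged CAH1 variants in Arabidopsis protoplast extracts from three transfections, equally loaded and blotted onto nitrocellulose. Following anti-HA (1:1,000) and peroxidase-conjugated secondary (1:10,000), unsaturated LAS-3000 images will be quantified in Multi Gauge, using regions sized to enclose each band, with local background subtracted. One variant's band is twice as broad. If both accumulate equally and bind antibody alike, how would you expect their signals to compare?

Let's follow the protein from the extract to the number. We load equal amounts of each variant, and one spreads over twice the area, perhaps because it carries a mixture of glycoforms. Spreading loses no molecules, so we have the same number of HA tags at about half the density.

Next we transfer them. Protein can stay in the gel or pass through the nitrocellulose, and we would be misled if one variant did so much more than the other. But these are versions of the same protein with broadly similar sizes, so a large difference is unlikely, and band width alone gives us no reason to expect one.

Then we add antibodies and substrate. We are told that binding is alike, so each tag recruits about the same amount of peroxidase. A very dense band can exhaust substrate locally even when the camera is unsaturated, which would shortchange the narrow band. That needs a heavy signal, though, and with the secondary at 1:10,000 and only a twofold density difference, we have no particular reason to expect much distortion.

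Finally, the software sums the light within each region and subtracts background. A fixed narrow box would leave part of the broad band behind, but our regions enclose each band. The larger region collects more background, which the subtraction removes in proportion to area. Faint tails could spill into the area used to estimate background, but they would need to hold a substantial share of the protein to matter. For a distinct, enclosed band, we expect a small loss and a little more noise.

So we expect approximately equal background-subtracted integrated signals, with a ratio near one. The broad band will look fainter, with roughly half the mean intensity over twice the area, and the integrated value is the one we should compare.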